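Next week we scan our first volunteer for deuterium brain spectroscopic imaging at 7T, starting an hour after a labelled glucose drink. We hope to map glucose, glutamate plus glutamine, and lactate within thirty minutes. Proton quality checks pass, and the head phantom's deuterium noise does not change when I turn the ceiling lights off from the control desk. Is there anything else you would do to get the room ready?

Yes, repeat that noise test with the lighting circuit breaker off as your reference. Drivers can stay powered behind dark lamps, contaminating both states you compared. Ask facilities to locate the breaker, perhaps in the technical room, approve its use and confirm that safety systems remain available. Alternate all three states with the RF door closed, transmission disabled and receiver settings fixed. Unless desk-off proves just as quiet, isolate the lighting for every acquisition. Warn your volunteer about the darkness, check that you can monitor them, and restore power before bringing them out.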